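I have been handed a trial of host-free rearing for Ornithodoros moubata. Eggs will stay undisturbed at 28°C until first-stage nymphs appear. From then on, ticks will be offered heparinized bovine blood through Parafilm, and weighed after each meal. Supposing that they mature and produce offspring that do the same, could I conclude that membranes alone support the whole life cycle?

A claim that one device serves a whole life cycle makes me check the smallest stage, since it is the likeliest to be excluded. In O. tholozani, larvae need blood but feed poorly through film, probably because they are too small to attach. They are immersed in blood overnight to get them past that point.

For a colony to stall there, however, its larvae must need a meal. Those of O. moubata moult without feeding, which is why our schedule can run from eggs to nymphs untouched. No feeding stage has been left out, and membrane feeding is standard for this species' nymphs and adults.

I will run the trial as written. That result would justify the conclusion for the generations observed.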